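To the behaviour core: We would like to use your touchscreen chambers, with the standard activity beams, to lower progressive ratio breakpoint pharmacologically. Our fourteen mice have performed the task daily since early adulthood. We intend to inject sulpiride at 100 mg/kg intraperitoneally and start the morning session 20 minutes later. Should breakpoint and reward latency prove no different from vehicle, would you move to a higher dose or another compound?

Reply: Both options assume that an unchanged expert performance means an unaffected animal. Yet a dopamine antagonist at the edge of its effective range can reduce ordinary moving about before it disturbs an ingrained response to a cue. The probable reason is that extensive training makes that response more robust.

For your mice, reward retrieval is just as ingrained as screen pressing, so its latency can miss suppression too. Your regimen can leave both untouched while activity drops by a quarter or more. You might abandon a working compound, or add more of one that penetrates the brain poorly and may simply need time.

Ask us for the beam files first, and assess them independently of the task scores. We will convert front, rear and magazine counts to rates, because sessions finish when the mice stop working. Lower rates with a normal breakpoint mean that you should regard the drug as active. In that case, try 50 mg/kg with a 40-minute delay and fresh vehicle sessions. As a rough guide, expect breakpoint to fall by a little under 20%. Keep reading the beams in that pilot: a decline confined to the screen end suggests reduced engagement, whereas a decline in every zone should make you suspect general motor suppression.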